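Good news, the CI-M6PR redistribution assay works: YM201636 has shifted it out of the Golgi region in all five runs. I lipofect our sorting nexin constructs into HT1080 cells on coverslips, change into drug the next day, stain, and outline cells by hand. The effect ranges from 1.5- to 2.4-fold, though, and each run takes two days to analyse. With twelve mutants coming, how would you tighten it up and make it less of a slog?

I'd automate the outlining first, then tackle expression level, the likeliest source of spread, since overexpressed sorting nexins can shift CI-M6PR themselves.

From the next run, also wash all wells, controls included, at least three times with warm complete medium before dosing. YM201636 can precipitate with leftover transfection reagent, so a single medium change may leave a different dissolved dose each time. It may not explain your spread, but washing is cheap, and you can look for crystals after dosing.

Add a nuclear dye and a whole-cell stain, segment with Cellpose or CellProfiler, and measure the fraction of each cell's background-subtracted CI-M6PR outside a Golgi mask. GM130 is safer than TGN46, which also cycles through endosomes. If channels are tight, Cellpose can often work from cytoplasmic background. Check the pipeline against your five hand-scored runs, and plot the response against construct intensity while you're there.

If expression matters, make lentiviral pools, ideally doxycycline-inducible, and sort for matched, low expression. That costs about three weeks but removes transfection from every run. For a one-off screen, keep lipofecting and analyse only cells within a fixed expression window. If expression doesn't explain the spread, standardise confluence and treatment time, and use single-use drug aliquots.

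Either way, move to glass-bottom 96-well plates with automated acquisition if you have it. Twelve mutants, wild type and empty vector, with and without drug in duplicate, fit in the inner 60 wells. Aim for 100 to 200 cells per well on three or four independent plates, and compare each mutant with wild type on its own plate, so that much of the daily variation cancels.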